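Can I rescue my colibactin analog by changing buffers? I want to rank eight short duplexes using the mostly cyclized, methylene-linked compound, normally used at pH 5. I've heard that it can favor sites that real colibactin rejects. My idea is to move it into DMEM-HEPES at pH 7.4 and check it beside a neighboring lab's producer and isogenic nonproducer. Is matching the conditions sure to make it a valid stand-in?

No, although that is the right check to run. What you heard is true: at pH 5 this analog robustly crosslinks sites with two central GC pairs, which bacterial colibactin at pH 7.4 leaves essentially uncrosslinked. My money is on the missing charged center, which no buffer can put back. Cyclization or the acidic, cell-free conditions are less favored explanations, so the move might still help.

Before using all eight duplexes, take a native AT-rich site and a version with both central pairs changed to GC. Change both, since colibactin tolerates one. Run the analog on each in both buffers, with vehicle controls, beside the producer and nonproducer. Keep exposures below saturation. From a denaturing gel, calculate 100 × crosslinked / (crosslinked + uncrosslinked), and compare the order of sites within each agent. A good band on the native site alone cannot validate the analog.

If the order matches at pH 7.4, test central, reacting and flanking substitutions and map the reacting bases. Accept the analog if those match too. Otherwise, rank your eight with your neighbor's bacteria.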